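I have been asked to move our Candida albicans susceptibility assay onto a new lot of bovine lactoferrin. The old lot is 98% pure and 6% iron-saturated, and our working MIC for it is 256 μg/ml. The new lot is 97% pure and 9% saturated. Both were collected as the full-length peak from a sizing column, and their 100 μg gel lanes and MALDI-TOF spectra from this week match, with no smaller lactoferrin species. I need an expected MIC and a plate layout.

My first thought is to scale by available iron-binding capacity. Is there any reason not to? That calculation fails when products differ in how much of the protein has been cleaved. A fragment-rich dairy powder can be an order of magnitude more potent than intact protein with similar capacity, probably because some fragments are strongly antifungal. With such a pair, I would have to vary source and iron independently.

These lots, though, were both isolated as full-length protein, and neither shows fragments in a heavily loaded lane or by mass spectrometry. The profiles are recent, so they describe what I will actually pipette. There is no difference in fragments to account for, and I can use the ordinary estimate without making depleted and loaded portions.

For the old lot, purity times the empty fraction is 0.98 × 0.94, or about 0.92. For the new lot it is 0.97 × 0.91, or about 0.88. The expected MIC is therefore 256 × 0.92 / 0.88, roughly 270 μg/ml. Doubling dilutions cannot resolve so small a shift, so I expect the same well or its neighbour.

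I will dissolve both lots in the same buffer and measure the protein concentration of each stock. Then I will prepare duplicate twofold series from 1,024 down to 16 μg/ml, final concentration, which brackets the prediction on both sides. Both lots go on one plate, with the same batch of defined medium and the same inoculum, alongside growth and sterility controls. I will read them at our usual time and endpoint, and repeat on another day with a fresh culture.

If the lots agree within one dilution, I will record them as equivalent and switch over. If they repeatedly differ by more, I will recheck the stock concentrations and iron figures first.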